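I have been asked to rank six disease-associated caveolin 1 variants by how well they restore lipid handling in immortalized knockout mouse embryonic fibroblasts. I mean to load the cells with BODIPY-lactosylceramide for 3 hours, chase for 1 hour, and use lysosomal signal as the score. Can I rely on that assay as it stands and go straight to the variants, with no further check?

Is long loading the right way to see how cells handle added lipid? Yes. In some lines of this kind, knockouts accumulate the probe in late endosomes or lysosomes over hours, while wild-type cells gather it near the nucleus. At 15 minutes they look alike, so a quick uptake assay would make even a useless variant seem normal.

Can I skip checking our cells? No. The result is not the same in every lab, and without a gap between my controls I have nothing to rescue.

1. I will load matched wild-type and knockout cells with 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, and chase for 1 hour at 37 °C. I will image them live with 20 nM LysoTracker Deep Red.
2. Alongside, I will run binding on ice and 15-minute uptake. Agreement would argue against grossly unequal labeling, though a small uptake difference could still add up.
3. With the files coded, I will score the fraction of each cell's BODIPY signal that overlaps LysoTracker. I need the knockouts to exceed wild type only after the long load. If they differ early or never despite similar labeling, I cannot assume a late sorting defect.
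4. To rule out the tag, I will give both lines 5 µM unlabeled GM1 with 0.2% BSA for 3 hours at 37 °C. I will stain with 0.5 µM Nile red and 20 nM LysoTracker Deep Red and compare lysosomal inclusions, including those in unloaded cells.
5. I will restore normal caveolin 1 at close to its endogenous level, since excess protein can mislocalize, and then express the variants comparably.
6. From mean overlaps, I will calculate rescue as (empty vector − variant) / (empty vector − normal caveolin 1).

I will book the pilot first, and start ranking variants once the late difference appears and normal caveolin 1 reverses it.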